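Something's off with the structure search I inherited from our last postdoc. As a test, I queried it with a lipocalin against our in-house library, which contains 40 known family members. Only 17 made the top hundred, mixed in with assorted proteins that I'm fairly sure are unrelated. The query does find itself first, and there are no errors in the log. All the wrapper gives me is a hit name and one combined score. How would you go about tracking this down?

My first suspect is the combined score, which may reward low RMSD over short or flexibly fitted matches. Finding itself first proves little, since a perfect match wins under almost any formula.

Start by removing the output limit and locating all 40 lipocalins. If the missing 23 rank low, investigate scoring. If they're absent, check for a stale index, a strict prefilter or silently skipped jobs. Meanwhile, run TM-align directly on the query against those 40 and the suspect hits, ranking by query-normalized TM-score. Clean separation there points to the pipeline.

Next, read the wrapper for the actual command and formula, and save the raw aligned length, RMSD, coverage and any hinge count for a few good, missed and false hits. Short false matches call for a coverage requirement, starting around 70%. False hits in many blocks call for rescoring the same matched residues with one rigid fit of the original coordinates, since bending makes unrelated proteins fit too. A preference for large proteins suggests missing length normalization. For absent members, rebuild the index or loosen the prefilter.

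If TM-align also struggles, inspect the files for wrong chains, truncations or unsplit domains, and try two other lipocalins as queries. Check the unexpected hits too, since fatty acid binding proteins and avidins have similar barrels and are reasonable neighbors. Keep the 40 as a regression test, whether you repair the wrapper or replace it with Foldseek.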